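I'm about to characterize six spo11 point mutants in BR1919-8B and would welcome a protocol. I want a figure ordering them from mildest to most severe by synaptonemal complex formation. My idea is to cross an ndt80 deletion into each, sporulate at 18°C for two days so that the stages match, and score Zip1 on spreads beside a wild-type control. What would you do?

Leave NDT80 intact in all seven strains. Under the very conditions you propose, arrest lets some severe hypomorphs that rarely synapse show some synaptonemal complex (SC) in almost every prophase nucleus. Other alleles, in practical experience, gain little or nothing. Your figure could therefore misstate the distances between mutants and possibly their order, while the wild type, which synapses completely regardless, would look perfect.

Sporulate the isogenic diploids together at 18°C. A shared temperature matters because many spo11 alleles are cold sensitive. Harvest at 30 hours, near peak SC, and stain the spreads for both Zip1 and Red1. Red1 identifies prophase nuclei, giving you a rough stage match without lengthening prophase.

For each strain, classify at least 100 Red1-positive nuclei. Those with zero or one Zip1 line have no SC, those with two or more have partial SC, and those with lines throughout have full SC.

The two designs haven't been compared for ranking accuracy, but this one measures normal synapsis. Build your figure from the NDT80 counts.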